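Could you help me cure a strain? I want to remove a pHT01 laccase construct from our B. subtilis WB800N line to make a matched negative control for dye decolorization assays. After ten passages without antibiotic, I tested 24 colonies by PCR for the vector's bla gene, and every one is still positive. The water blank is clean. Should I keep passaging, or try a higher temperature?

Change the assay first, because even cured cells will give that band. WB800N has a chromosomal pBR322-derived insert containing bla, the ColE1 origin, much of tetA and a neo-disrupted cat.

Patch your colonies with and without chloramphenicol, and amplify across a vector-laccase junction, using never-transformed WB800N and your starting line as controls. Keep sensitive, junction-negative colonies whose lysozyme-treated minipreps show no plasmid.

Also run uncut and digested miniprep DNA from the starting line beside the original construct. The vector may have recombined into that insert, leaving no free plasmid to cure. In that case, use never-transformed WB800N as your negative control.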